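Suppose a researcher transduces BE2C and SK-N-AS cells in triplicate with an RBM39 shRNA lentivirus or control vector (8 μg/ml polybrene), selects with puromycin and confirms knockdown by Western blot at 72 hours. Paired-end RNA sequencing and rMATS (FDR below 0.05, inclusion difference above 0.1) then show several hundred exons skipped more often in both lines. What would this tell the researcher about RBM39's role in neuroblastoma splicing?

Let's walk through what these cells have been exposed to. Polybrene perturbs membranes, and lentivirus can provoke stress and innate responses, but both arms receive them. Puromycin deserves a closer look, because blocking translation also blocks nonsense-mediated decay, which could let exon-skipped transcripts accumulate. However, the survivors inactivate the drug, and the vector controls are selected too. We would need a large difference in residual translation block between the arms, which is unlikely with the same resistance cassette. Extraction and library preparation are likewise shared.

Then we have the hairpin, which can repress other transcripts through seed matches and compete for the microRNA machinery. An empty vector doesn't control for that, and neither does a second cell line, since the same seed acts in both. Could it explain our result? It would have to suppress another splicing regulator strongly enough to shift hundreds of exons by more than ten percentage points. Seed effects are usually modest, whereas we have confirmed depletion of a U2AF-related factor that helps recognise 3′ splice sites, and skipping is just what its loss should cause. Off-target effects may contribute a few events, but are unlikely to produce the overall pattern.

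We should also ask whether losing RBM39 makes the cells sick enough to alter splicing secondarily. By 72 hours some of that is plausible, so our list probably mixes direct targets with downstream changes. Those would still be consequences of RBM39 loss.

So we can reasonably conclude that RBM39 is needed for normal inclusion of several hundred exons in both neuroblastoma lines, supporting a broad role in promoting exon inclusion. We haven't shown that it binds each exon or that this role is specific to neuroblastoma. Before building on any particular exon, we would confirm it with a second hairpin or an shRNA-resistant rescue.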